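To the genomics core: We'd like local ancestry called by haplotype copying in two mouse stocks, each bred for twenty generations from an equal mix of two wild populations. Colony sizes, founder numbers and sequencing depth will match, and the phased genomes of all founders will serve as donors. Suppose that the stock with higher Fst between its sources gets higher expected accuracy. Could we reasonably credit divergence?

Uneven coverage would be the usual objection, but your depths match.

What made me pause is that you're explaining resolution by the distance between sources, when the model sees only references. That can fail if the references are substitutes that resemble both sources equally, because the difference never reaches the model. This is probably why, in human populations with unsampled sources, source Fst says almost nothing about expected accuracy. There, Rst, which measures how differently the donor panels relate to the two sources, is a somewhat better guide.

But that failure needs a gap between donors and sources, and your donors are the very animals whose chromosomes were mixed. Whatever distinguishes the sources is in the panels. With generations and proportions also equal, divergence is the natural explanation. Send us the founder genomes, and report accuracy against source Fst as you intended.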